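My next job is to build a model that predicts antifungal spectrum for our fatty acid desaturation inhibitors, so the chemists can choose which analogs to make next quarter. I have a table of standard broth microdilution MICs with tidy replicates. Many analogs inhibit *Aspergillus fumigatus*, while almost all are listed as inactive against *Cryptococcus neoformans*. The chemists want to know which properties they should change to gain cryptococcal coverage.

Normally I would accept the labels and start fitting, but these labels only describe growth in air. Air has about 0.04% CO2 and tissue has about 5%. *Cryptococcus* remodels its membranes at the higher level and can become sensitive to this kind of inhibitor. My model could send the chemists chasing coverage they already have. Tidy replicates offer no protection, since they all shared one atmosphere.

Before modeling, I need the analogs retested.

First, we will lay out duplicate plates with twofold dilutions from 0.125 to 64 µg/mL, as solubility permits, plus fluconazole as a comparator. The medium will be RPMI 1640 with 165 mM MOPS at pH 7, free of fatty acid sources such as serum and Tween 80. A shared suspension will bring each 200 µL well to 1,000 cells/mL, and the covers must be gas-permeable.

Next comes the essential split. One copy goes into air and the other into 5% CO2 for 72 hours. I will verify 35°C in both incubators myself, because a unit running at 37°C would add a second variable.

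Then we will record the lowest concentration with no visible growth, judged against untreated wells from that incubator. Poor control growth or drifting pH invalidates the run. For every analog and isolate, I will compute shift = MIC(air) / MIC(CO2), storing it as a lower bound when the air value is off scale. Only reproducible shifts of fourfold or greater count.

I also want oleic acid checkerboards under CO2. Rescue would support our pathway assignment without proving the enzyme, and I would not discard an analog for it.

Finally, I will relabel the table, keeping both MICs and their conditions. Analogs approaching their *Aspergillus* potency in CO2 remain cryptococcal candidates, those failing in both atmospheres become negatives, and those with only air data become unknowns.

Published support is sparse, so I will not apply one analog's shift to the rest. Even the corrected model will predict only growth inhibition, leaving efficacy in infection untested.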